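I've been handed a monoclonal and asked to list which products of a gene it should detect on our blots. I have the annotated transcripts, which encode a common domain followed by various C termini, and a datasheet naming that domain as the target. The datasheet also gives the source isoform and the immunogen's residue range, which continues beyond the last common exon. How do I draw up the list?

I'll work from the residue range, because the antibody can bind anywhere within it. Listing everything with the domain could include a form it misses, as happens with a fly Mmp1 monoclonal. Listing only the source isoform could leave out forms that are identical or share part of its tail.

My first few minutes go to translating the transcripts and grouping identical proteins. Then I'll align each group with the full immunogen. Complete matches go down as expected to be detected. Partial matches go down as uncertain, since even a nearly complete match can be missed. Results from a different clone wouldn't settle them, even with the same immunogen.

If our conclusions depend on an uncertain form, I'll express it separately with a tag, next to the tagged source isoform. I'll image tag and monoclonal in separate channels on one blot and confirm expression with a common-domain antibody. A tag-only band means that form is missed.

I'll leave irrelevant partial matches marked uncertain. If any form is missed, I'll recommend an antibody raised wholly against shared sequence for total protein.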